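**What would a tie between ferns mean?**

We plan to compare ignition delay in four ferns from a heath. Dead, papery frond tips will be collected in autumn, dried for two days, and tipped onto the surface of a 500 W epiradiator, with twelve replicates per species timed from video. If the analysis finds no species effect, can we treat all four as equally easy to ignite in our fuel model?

**Best answer**

Look at how little material is meeting how much heat. Any test based on waiting time loses its power to discriminate when conditions are so severe that the wait all but vanishes. The variation that remains comes mostly from the operator's hand.

Your papery tips should heat through very quickly on that surface. A tie could therefore mean that all four outran your timing, and your model would lump together fuels that behave differently under milder heating. For ferns this is a suspicion, which you can settle by seeing whether flames appear while the sample is still being placed.

Fine grass leaves are known to be capable of igniting instantly on a 500 W disc, which erases species differences. They give delays of roughly 1–4 s when held on wire mesh 1 cm above it, at 370–400 °C. Start there, with 0.2 g portions, and try your thinnest and thickest fronds. Adjust the height until both flame and the quicker one takes clearly longer than placement, then use that height for all four species.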